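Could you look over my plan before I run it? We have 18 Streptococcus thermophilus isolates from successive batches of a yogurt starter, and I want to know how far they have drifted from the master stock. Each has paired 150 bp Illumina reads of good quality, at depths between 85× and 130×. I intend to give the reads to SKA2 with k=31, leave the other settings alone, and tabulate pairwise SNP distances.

Go ahead as planned. The setting I would question in a shallower run is the minimum k-mer count of 5. Below about 30×, many real k-mers are seen fewer than five times, so SNPs disappear and isolates look too alike unless you choose a lower cutoff with `ska cov`. Your shallowest isolate is at 85×, which gives k-mer coverage of up to 85 × 120/150 = 68. Even after quality filtering, real k-mers will clear the default comfortably. Run `ska build`, then `ska distance`, and report the distances with your depths and settings.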